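A hasty reader would say that the factor does nothing. You silence it in tumour cells, put their medium on blood vessel cells, and get the usual response. But dilute both control and silenced media, and a gap opens. At full strength, the remaining signals were probably more than enough.

Any test that can be satisfied with activity to spare will understate a loss.

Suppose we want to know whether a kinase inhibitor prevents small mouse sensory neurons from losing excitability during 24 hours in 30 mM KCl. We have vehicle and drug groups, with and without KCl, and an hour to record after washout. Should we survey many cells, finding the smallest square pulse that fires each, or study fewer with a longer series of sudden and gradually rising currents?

The survey asks only for one success at an easy task. Its sudden pulse corresponds to full-strength medium, and the surviving sodium current to the residual signals. That current probably suffices because it has no time to inactivate. Protected and unprotected neurons could look identical, and a useless drug might appear to preserve function.

Choose the longer series. Prolonged depolarization raises the current needed on a ramp, probably because ramps allow inactivation, while often leaving step rheobase alone. Apply both shapes to each cell, for one second each, taking ramps up in 10 pA increments to 1 nA. Score ramp failures as outcomes, and count spikes on steps up to four times rheobase. A protective drug should bring these measures towards their values without KCl.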